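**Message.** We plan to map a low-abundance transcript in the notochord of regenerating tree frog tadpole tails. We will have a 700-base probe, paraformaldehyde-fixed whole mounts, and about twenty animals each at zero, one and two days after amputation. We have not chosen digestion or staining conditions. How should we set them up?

**Reply.** Your specimens will range from open to closed, and a method established on open material can return nothing from closed material that is full of target. Acid extraction, for example, recovers free peptide but can miss peptide shed by bacteria in reactors, probably because it is packaged in membrane vesicles.

I suspect that skin spreading over your stumps will hide the notochord in a comparable way. Optimising on day zero could then make the gene seem to switch off during regeneration.

Work out your conditions on the healed tails. In Xenopus, where this false disappearance is known, staining is recovered by 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. Start there, trying enzyme concentrations around 10 µg/mL at room temperature. Look for notochord signal with an undamaged blastema and pale sense controls. Include fresh cuts as positive controls, and test any remaining blanks by hybridizing sections from sibling tails.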